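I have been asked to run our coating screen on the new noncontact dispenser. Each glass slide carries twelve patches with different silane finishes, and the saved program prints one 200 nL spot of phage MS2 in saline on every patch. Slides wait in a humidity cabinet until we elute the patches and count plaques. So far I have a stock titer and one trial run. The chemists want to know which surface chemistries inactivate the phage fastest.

Dried virus stays infectious longer when more infectious units share each square millimeter of wetted surface. That matters here because my spots will bead on some finishes and flatten on others. The dispenser's precision cannot fix this, and neither can tiny volumes, since shrinking the drops leaves the ratio of their footprints unchanged. The saved program could simply rank the finishes by wettability.

I will photograph test spots beside a scale, then calculate density as concentration × volume / footprint. Ideally I would cover equal areas with equal doses, but these spots cannot be confined. Each finish therefore needs its own source well, at concentration = target density × footprint / volume. For 10⁴ plaque-forming units per mm², a 0.6 mm² spot needs 3 × 10⁴ per µL, and a 2.4 mm² spot needs four times that.

Doses and drying times will differ, so I must report both. I will also print a tenfold dilution on every finish, because I have not established the density effect at this scale. Only differences remaining at matched density go to the chemists as leads.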